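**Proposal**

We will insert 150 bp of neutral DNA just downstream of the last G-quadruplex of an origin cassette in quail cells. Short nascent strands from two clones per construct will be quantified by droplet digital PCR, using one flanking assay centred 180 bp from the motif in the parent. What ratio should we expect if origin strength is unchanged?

**Review**

Your detector is tied to surroundings that will move relative to the source. Whenever that happens, seeing less can be confused with there being less. As a young minipig's skull grows, labelled brain sites can end up under bone beside an imaging opening, so that the labelling seems to have failed.

The insertion likewise carries your amplicon out to 330 bp. In chicken cells, that much displacement can roughly halve nascent strand signal, despite the strands' length. I suspect your ratio will fall below one and wrongly suggest a damaged origin, though quail may differ.

Please compare at equal distances from the motif. Add an assay 150 bp further downstream for the parent, so that both are read at 330 bp, and calibrate each on its line's genomic DNA. Run both assays on both lines. Unchanged strength should give overlapping plots of enrichment against distance.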